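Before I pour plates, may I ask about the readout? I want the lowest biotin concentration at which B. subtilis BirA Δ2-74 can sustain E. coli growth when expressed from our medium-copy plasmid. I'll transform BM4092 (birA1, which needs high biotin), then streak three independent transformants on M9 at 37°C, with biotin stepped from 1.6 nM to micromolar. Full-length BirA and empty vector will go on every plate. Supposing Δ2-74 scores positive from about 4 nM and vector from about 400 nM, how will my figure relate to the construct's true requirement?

Let's follow a cell from the transformation plate. It has enjoyed plentiful biotin, so it lands on M9 with its acetyl-CoA carboxylase already biotinylated and a little free biotin in and around it. For the first few hours it can make fatty acids and divide whatever the plate supplies. Could we mistake that for complementation?

Each division halves its inheritance. Even a generous hundredfold reserve buys only about seven doublings, whereas a visible colony takes roughly twenty or more. Carryover could give us haze in the heavy part of the streak, but an isolated founder's descendants must take up biotin from the agar and attach it themselves. By the time we score them, they have long been living at the concentration we poured.

Which ligase is doing that work? Our cell still has its BirA1 protein, but so does its vector-only neighbour, which needs about a hundred times more biotin. At 4 nM, the host enzyme is therefore unlikely to contribute much, and growth depends on Δ2-74.

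So, scoring isolated colonies at a fixed time, we should get a fair estimate of the construct's requirement. If 1.6 nM fails and 4 nM works, the threshold lies between them, and we report about 4 nM as the lowest tested concentration that sustains growth, roughly a hundredfold below vector. That figure applies to this plasmid and host on M9 at 37°C, which is what you set out to measure. We can pour the plates as planned.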